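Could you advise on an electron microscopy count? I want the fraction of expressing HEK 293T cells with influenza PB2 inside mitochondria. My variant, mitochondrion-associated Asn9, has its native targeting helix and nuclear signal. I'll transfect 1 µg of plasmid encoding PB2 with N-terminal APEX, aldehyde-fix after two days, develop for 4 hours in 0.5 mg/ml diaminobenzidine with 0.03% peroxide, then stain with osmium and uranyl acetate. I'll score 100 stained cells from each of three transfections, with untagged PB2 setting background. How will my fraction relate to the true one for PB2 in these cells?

The stain reports where the fusion goes, so your count depends on whether the fusion travels as PB2 does. Many proteins tolerate APEX well, but here its position matters. PB2's mitochondrial signal is an amphipathic helix at the extreme N-terminus, which includes Asn9. Signals of this kind generally need to lead the chain through the TOM and TIM23 channels. Your construct puts roughly 28 kDa of folded peroxidase ahead of the helix, so although its sequence is intact, it is unlikely to drive import.

The nuclear signal lies near the C-terminus and does not need a free end, so it should still work. Expressing cells will therefore show stained nuclei, perhaps with some cytosolic staining, and enter your denominator while their mitochondria remain unstained.

Untagged PB2 won't reveal this failure, because it produces no stain wherever it goes. Longer development cannot recover protein that was never imported, and three transfections will simply reproduce the same bias.

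Move APEX to the C-terminus with a flexible linker, and compare that fusion with untagged PB2 by anti-PB2 immunofluorescence alongside a mitochondrial marker before investing in sectioning.

As designed, your fraction will fall well below the true one, probably close to zero, even if native Asn9 PB2 enters mitochondria in many of these cells.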